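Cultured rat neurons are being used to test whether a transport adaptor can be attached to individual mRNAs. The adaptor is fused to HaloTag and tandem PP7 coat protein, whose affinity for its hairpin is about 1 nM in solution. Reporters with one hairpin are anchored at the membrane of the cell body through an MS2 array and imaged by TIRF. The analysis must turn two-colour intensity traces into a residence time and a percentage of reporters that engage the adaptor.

Record fast movies for residence time and separate five-minute movies for engagement. Both designs follow from a hairpin that repeatedly empties and refills.

Suppose each bound molecule leaves at a constant rate 1/τ. The fraction of visits outlasting t is then exp(−t/τ). Solution affinity does not fix τ in cells, where about 3.6 s is a starting estimate. That value comes from one construct in U2OS cells, so neurons need a pilot.

With frames 10 s apart, a molecule survives to the next frame with probability exp(−10/3.6), or about 6%. A second bright frame therefore often shows a newcomer, and bridging gaps compounds the error. At an interval of τ/10, survival per frame is about 90%, and visits are resolved.

So use one hairpin, about 1 nM Halo ligand and 100 ms exposures roughly every 0.3 s. Segment on and off states with minimal bridging. For visits whose start you saw and which exceed the detection limit d, estimate τ = Σ(t − d)/n. Include truncated visits in the sum, but count only observed endings in n.

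Bleaching adds a second exit, so 1/τ(observed) = 1/τ + k(bleach). Vary laser power, and test a hairpin with roughly tenfold weaker affinity. If power changes little, the mutant shortens visits and the RNA persists, disappearance means dissociation.

Engagement follows from the same model. A threshold T keeps exp(−T/τ) of visits, about 11% at 8 s, which would badly bias dwell. Yet over N visits, the chance that at least one qualifies is 1 − (1 − 0.11)^N, about 90% for twenty. Demanding a continuous minute would pass almost nothing.

Therefore label with about 100 nM far-red ligand and image every 2 s for 5 min, exposing protein for 500 ms and RNA for 300 ms. Score mRNAs with at least one 8 s colocalisation, in cells with more than 15 mRNAs, against a no-hairpin control. The percentage describes reporters that recruit the adaptor, which is present on them only intermittently.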